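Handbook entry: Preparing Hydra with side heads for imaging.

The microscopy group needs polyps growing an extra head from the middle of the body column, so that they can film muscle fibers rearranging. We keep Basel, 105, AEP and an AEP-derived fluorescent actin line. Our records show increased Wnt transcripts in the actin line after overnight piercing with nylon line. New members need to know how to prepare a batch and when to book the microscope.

1. Pilot parental AEP beside Basel before booking anything. Basel and 105 form ectopic heads after this injury, whereas AEP does not, so the convenient reporter may give you nothing to film. Evidence for this difference is limited, which makes checking our stocks worthwhile.
2. Amputate head and foot immediately before piercing, because existing organizers inhibit new heads.
3. Leave the line crosswise through the midcolumn for 12 hours. Brief wounds produce fewer tentacles.
4. Pierce some intact animals as negative controls. The amputated Basel group is the positive control.
5. Count each animal's ectopic tentacles four days after injury. Our Wnt records cannot substitute for this count, since all three strains induce those genes.
6. If Basel responds and AEP does not, suspect background before handling. Consider staining actin in a fixed Basel time series instead.
7. If aboral heads are wanted, thread Basel lengthwise for 12 hours and then remove the oral half. Left attached, the regenerating oral end suppresses them even in this strain.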